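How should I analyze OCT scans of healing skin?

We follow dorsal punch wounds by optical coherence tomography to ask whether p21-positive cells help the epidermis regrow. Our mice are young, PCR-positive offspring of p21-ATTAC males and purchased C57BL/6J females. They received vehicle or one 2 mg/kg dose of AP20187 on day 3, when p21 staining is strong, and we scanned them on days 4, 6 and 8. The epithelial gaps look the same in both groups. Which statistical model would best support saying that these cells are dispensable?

Best answer: Your purchased mothers are wild type, so every positive pup is heterozygous. One copy probably makes too little caspase for that single dose to kill effectively, and no model can show that cells are dispensable if they were never removed.

You also dosed late. Wound-edge cells start making p21 from stored mRNA within about 90 minutes and matter most early. By day 3 they are plentiful, but removing them may change little. I would repeat the work this way.

1. Type your breeders with an assay that distinguishes the inserted and empty locus, or by genomic qPCR. Calculate ΔCt as transgene Ct minus reference gene Ct, then subtract a known heterozygote's ΔCt to get ΔΔCt. Homozygotes give a 2^(−ΔΔCt) of about two.

2. Intercross carriers to obtain homozygotes for both drug and vehicle groups. Allow four pups for each mouse you need.

3. Give 2 mg/kg shortly before wounding. Include drug-treated wild types and, ideally, heterozygotes. Keep your day 3 regimen in a separate homozygous cohort so that you can separate dosage from timing.

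4. Scan and photograph daily, normalize to day 0, and make days 1–3 the primary comparison. Measure epidermal tongue length in early sections too.

5. Stain extra wounds for p21 protein at about 24 hours, since even uninjured skin contains the mRNA. Count dermis and epidermis separately, because surviving keratinocytes can hide dermal losses. Attribute effects only to populations that were depleted.

6. Confirm independently with the p21 inhibitor UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

The dosage evidence is thin and results differ between labs, so let your own depletion counts decide. Heterozygotes might respond to higher or repeated doses, and the early window may not apply to aged skin or chronic wounds.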